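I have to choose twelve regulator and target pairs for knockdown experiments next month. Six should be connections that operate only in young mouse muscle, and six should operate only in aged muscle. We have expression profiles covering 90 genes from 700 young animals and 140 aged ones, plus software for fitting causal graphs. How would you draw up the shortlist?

Picking disagreements between two fitted graphs would waste knockdowns on weak shared connections detected only in young mice. Equalizing throughout usually sacrifices too many real ones.

Instead, count edge frequencies across refits, always bootstrapping the aged mice at 140. For young-only candidates, bootstrap all 700 and rank by young minus aged frequency. For aged-only candidates, repeatedly take 140 young mice without replacement and rank by aged minus young, which preserves aged power and generally maintains or raises AUROC. Because six picks demand precision, check that second ranking against full-size bootstrapping on simulated data.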